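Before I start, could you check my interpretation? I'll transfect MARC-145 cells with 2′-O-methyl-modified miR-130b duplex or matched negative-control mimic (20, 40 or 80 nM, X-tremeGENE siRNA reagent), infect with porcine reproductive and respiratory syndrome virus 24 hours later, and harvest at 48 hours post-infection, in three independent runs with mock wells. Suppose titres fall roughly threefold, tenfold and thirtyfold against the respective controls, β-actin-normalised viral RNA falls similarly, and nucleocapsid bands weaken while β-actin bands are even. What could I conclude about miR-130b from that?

The three readouts measure different things: infectious progeny, viral RNA and viral protein. Their agreement would indicate that less virus is being made. The effect also grows with dose against a control matched at each concentration, so transfection reagent or duplex load alone is a poor explanation.

One possible alternative is that the mimic damages cells, leaving fewer to produce virus. Even β-actin bands do not establish equal viability when lanes are loaded by protein mass. However, cell loss alone would have to remove roughly 97% of the culture to explain a thirtyfold reduction, which would be obvious, and it would not readily explain a similar fall in viral RNA relative to β-actin. Gross toxicity is therefore unlikely to account for this pattern.

Another possibility is sequence-dependent stimulation of interferon, which a negative-control sequence would not necessarily reproduce. The virus is interferon-sensitive, but short duplexes are generally weak triggers in kidney-derived epithelial cells, and 2′-O-methyl modification further reduces innate recognition. Accidental stimulation strong enough to cause the whole reduction is consequently unlikely, although interferon-stimulated transcripts would be reasonable to measure when investigating mechanism.

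The supported conclusion would be that introducing miR-130b mimic before infection suppresses replication of this virus strain in MARC-145 cells in a dose-dependent manner, lowering infectious yield at 48 hours by about 0.5, 1.0 and 1.5 log10. The experiment would not identify the affected step, distinguish direct targeting of viral RNA from regulation of a host factor, or establish a role for endogenous miR-130b in pigs. A seed-mutant mimic and target-site reporters would address mechanism, while inhibiting the endogenous miRNA in porcine alveolar macrophages would address physiological relevance.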